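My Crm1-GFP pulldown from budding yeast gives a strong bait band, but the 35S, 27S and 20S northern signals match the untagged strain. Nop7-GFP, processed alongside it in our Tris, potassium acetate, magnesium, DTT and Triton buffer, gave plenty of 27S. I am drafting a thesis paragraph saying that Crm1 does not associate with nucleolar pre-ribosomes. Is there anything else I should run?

Hold that paragraph. Crm1's known cargoes are missing too, so absent 35S is uninformative. Your buffer can lose all Crm1 associations with pre-ribosomes while working for Nop7.

Split one extract between it and 15 mM Na2HPO4, 10 mM NaH2PO4 (pH 7.2), 150 mM NaCl, 2 mM EDTA, 50 mM NaF, 0.1 mM sodium vanadate and 0.2% NP-40, with protease and RNase inhibitors. Use the whole formulation for binding and washing, without adding Ran. The evidence is thin, hence the comparison. Interpret 35S only once 20S and 27S exceed background.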